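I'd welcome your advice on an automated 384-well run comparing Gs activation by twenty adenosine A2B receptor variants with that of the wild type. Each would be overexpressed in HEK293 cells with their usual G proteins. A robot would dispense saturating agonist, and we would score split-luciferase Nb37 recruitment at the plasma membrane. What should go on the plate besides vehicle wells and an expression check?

Normally you would score each variant's whole response as Gs, but A2B also produces a Gq/11-dependent Nb37 signal. A variant that loses only Gq/11 coupling could look Gs-deficient.

Plate every construct twice. Give one copy the Gq/11 blocker YM-254890 at 1 µM for 30 minutes at 37 °C, keeping that concentration through dispensing and reading. Give the other 0.1% DMSO, because the extra signal may differ between variants. The block also sacrifices any real Gq/11 effect on Gs, so report both, and compare variants with wild type using the inhibited responses.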